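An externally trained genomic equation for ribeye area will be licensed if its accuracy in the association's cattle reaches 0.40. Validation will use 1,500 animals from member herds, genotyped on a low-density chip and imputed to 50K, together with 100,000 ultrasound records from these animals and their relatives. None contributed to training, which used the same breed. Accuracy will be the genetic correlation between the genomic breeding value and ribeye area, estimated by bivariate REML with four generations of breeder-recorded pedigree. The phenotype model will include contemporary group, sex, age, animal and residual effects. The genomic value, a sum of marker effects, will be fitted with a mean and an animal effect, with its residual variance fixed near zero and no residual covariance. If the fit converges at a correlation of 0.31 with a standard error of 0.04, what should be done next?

An estimate of 0.31 lies more than two standard errors below 0.40, so sampling error alone is an unlikely explanation for the shortfall. The validation animals are independent of training, the breed matches, and the phenotype model covers the main systematic effects. Random ultrasound error should enter the phenotype's residual without shrinking a genetic correlation. The standard error, however, describes uncertainty only under the fitted model.

That model declares the genomic value almost perfectly heritable. A sum of marker effects is indeed additive, but fixing its residual near zero also requires the calculated values to follow the recorded pedigree. Here the genotypes are imputed, which adds error that is not faithfully inherited, and the pedigree comes from breeders, with no parentage verification described. Some wrongly assigned sires over four generations are to be expected.

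With no residual available, every resulting mismatch between relatives must be explained as genetic variation. A calf whose score is far from its recorded parents' average is treated as an extreme Mendelian draw, inflating the estimated genetic variance of the genomic value. Its covariance with ribeye area, informed heavily by relatives' records, gains nothing comparable. Since that variance sits in the denominator, the correlation is likely to be pulled downward. Neither convergence nor 100,000 records protects against this. An attenuation of about 23% would turn a true 0.40 into 0.31, and the facts given do not establish that the bias is smaller.

The next step should be to refit the same data with the genomic value's residual variance and the residual covariance estimated, before any licensing decision. This requires no new animals. If its heritability stays near one and the correlation near 0.31, the license can be declined with reasonable confidence. If a substantial residual appears, the revised correlation and its uncertainty should be judged against the threshold, remembering that imputation noise will remain in routine use. An upward revision seems more likely than a downward one, but whether it will reach 0.40 is open.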